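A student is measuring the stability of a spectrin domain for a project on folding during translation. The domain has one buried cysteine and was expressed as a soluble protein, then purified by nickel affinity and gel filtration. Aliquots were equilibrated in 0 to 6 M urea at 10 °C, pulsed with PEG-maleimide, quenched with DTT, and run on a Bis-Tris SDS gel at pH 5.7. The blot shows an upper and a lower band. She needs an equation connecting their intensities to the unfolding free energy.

A hasty estimate that places the midpoint at 50% labelling would be biased by background reaction and incomplete modification, so the model must allow for both.

First consider where the signal lies. When a chain is attached to tRNA, earlier incubation in intermediate urea can make it run faster on these gels, which calls for an RNase A control. This domain is a purified soluble protein with no tRNA, so that control is unnecessary. Measure the two rows as usual, within the blot's linear range.

PEG slows the modified chain, giving f = upper/(upper + lower), in which loading differences cancel. For two states, K = [unfolded]/[folded], so the unfolded fraction is K/(1 + K). If folded molecules become labelled with probability a and unfolded ones with probability a + b, then

f = a + bK/(1 + K).

Let the unfolding free energy fall linearly with urea and reach zero at concentration C, so that ΔG = m(C − [urea]). Since ΔG = −RT ln K,

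K = exp[m([urea] − C)/RT].

Fit a, b, m and C over the whole series, as there are no ribosomes to dissociate. The stability in water is mC, which she can check by circular dichroism.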